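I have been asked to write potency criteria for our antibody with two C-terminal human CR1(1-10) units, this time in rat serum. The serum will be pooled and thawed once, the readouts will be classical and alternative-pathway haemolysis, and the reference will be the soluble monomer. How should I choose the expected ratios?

I am comparing a tethered pair with a single unit. When binding sites lie close together, anchoring one half of a pair makes it easier for the other to catch hold, so counting halves can badly undersell the whole.

Rat C3b will also accumulate in patches on the cells. If human CR1 can bridge it, a target of two would be too low for the alternative pathway, and I could accept broken material. That is only a suspicion in this species.

In human serum the fusion gains about 6- to 12-fold in the alternative pathway, probably from two-point binding to C3b, against roughly twofold in the classical. I can borrow the separation of pathways, but must measure my own numbers. I will titrate verified intact fusion beside monomer, at identical serum dilution, and divide monomer IC50 by fusion IC50 in molar units. Independent runs of verified lots will then give each pathway its own limits, at mean log ratio plus or minus three standard deviations.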